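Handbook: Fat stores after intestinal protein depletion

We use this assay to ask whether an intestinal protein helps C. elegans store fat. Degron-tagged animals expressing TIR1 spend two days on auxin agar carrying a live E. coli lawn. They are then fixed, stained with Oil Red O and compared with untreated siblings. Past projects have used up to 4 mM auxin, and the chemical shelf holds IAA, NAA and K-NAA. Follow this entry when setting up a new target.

1. Run a small staining pilot on both IAA and K-NAA, with solvent controls and untagged animals. These auxins can give different phenotypes, and neither is dependably stronger, so unchanged fat on just one does not clear a target.

2. Do not substitute ethanol-dissolved NAA to improve an IAA lawn. Around 4 mM, either acid supports less bacterial growth than aqueous K-NAA, and food supply itself alters fat. Sharing an active ion does not make two preparations equivalent.

3. Dissolve K-NAA in water at 250 mM and keep it at 4°C. Add 4 mL per liter of agar at about 50°C for 1 mM, or 16 mL for 4 mM. Its control is plain agar, since it brings no ethanol.

4. Begin at 1 mM, where degradation can already be rapid. Image the target at 0, 30, 60 and 120 minutes, and go higher only if too much remains.

5. Match ethanol separately for each free acid dose. The final percentage is stock ethanol percentage × final auxin concentration ÷ stock auxin concentration. A 250 mM stock in 95% ethanol contributes 0.38% at 1 mM and 1.52% at 4 mM, so a habitual 0.25% control matches neither.

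6. Seed plain, ethanol-only, auxin and K-NAA-plus-ethanol plates identically, and inspect them before adding worms. The lawn evidence is limited and qualitative, and it does not separate solvent from acid form. If your lawns differ, reduce the dose, use K-NAA or provide equal portions of concentrated bacteria.

7. Confirm depletion by dividing background-subtracted target fluorescence in the relevant cells by the untreated mean. Avoid gut granules, whose autofluorescence can hide the loss. Also compare untreated animals with and without TIR1, because the receptor alone can remove a substantial share of some targets.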